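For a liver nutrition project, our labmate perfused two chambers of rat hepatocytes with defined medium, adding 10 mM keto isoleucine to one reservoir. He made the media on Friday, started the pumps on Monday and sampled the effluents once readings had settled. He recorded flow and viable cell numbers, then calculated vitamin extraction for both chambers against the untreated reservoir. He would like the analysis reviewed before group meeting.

An effluent concentration is what remains after mixing, storage, time in the reservoir and contact with cells. His calculation assigns every loss along that route to the hepatocytes. Yet keto isoleucine can deplete riboflavin even in fresh medium, perhaps leaving less than half at his dose. This is a rough expectation from one CHO formulation, with no established rate or mechanism, so he needs his own measurements.

1. Above all, he should quantify riboflavin in each finished medium, using a labeled internal standard to rule out ion suppression. He must measure the vitamin itself, because breakdown products may be undetectable. He should also check pH, osmolality and keto acid concentration.

2. He should reproduce the weekend storage, reservoir hold and chamber passage without cells, sampling at each stage. Those readings set acceptable hold times and estimate chemical loss in the chamber.

3. If the loss exceeds assay variability, he can add the keto acid at the last moment or through a separate line, and shield the medium from light. He could instead replace the riboflavin or lower the control to match. These remedies are unproven and need confirming by assay.

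4. He should recalculate uptake per cell as [F × (Cin − Cout) − R]/N. Here F is flow, Cin and Cout are that chamber's measured inlet and outlet concentrations, R is the amount lost chemically inside it per unit time, and N is viable cell number. Without a trustworthy treated inlet sample, he should repeat the run.

5. Before claiming an effect on liver metabolism, he should test whether restoring riboflavin changes the response, since it supplies cofactors for respiration and the TCA cycle.

Thiamine is a lesser concern, as it forms adducts at 37 °C while its concentration stays essentially intact. If riboflavin also proves equal in both media throughout use, his preparation can stand.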